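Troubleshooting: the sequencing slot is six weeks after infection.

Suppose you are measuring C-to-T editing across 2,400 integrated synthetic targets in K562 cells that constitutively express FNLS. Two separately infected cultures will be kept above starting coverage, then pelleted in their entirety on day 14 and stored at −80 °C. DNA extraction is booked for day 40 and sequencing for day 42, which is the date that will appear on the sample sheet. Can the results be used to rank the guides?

A hasty report would label these as six-week samples and wrongly dismiss their efficiencies as too low and too noisy. They are day 14 samples and are suitable for ranking.

The concern applies to cultures that keep growing. In pooled human leukemia cells constitutively expressing a cytosine base editor, average editing drops and replicates agree less from about three weeks after infection, despite maintained coverage. Editor toxicity could be responsible, as could the unrelated expansion of subclones that express little editor. Both explanations need living cells that multiply or die at different rates. Your cultures end on day 14, within the stable period of about days 10–17, and no cell in a frozen pellet can outgrow another.

Process the samples in the ordinary way.

1. Extract genomic DNA from both pellets on day 40, keeping the replicates separate.
2. Amplify the guide and target cassette from enough DNA to preserve library coverage, and give each replicate its own index.
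3. Sequence on day 42 and assign the reads to their guides.
4. Remove guides with fewer than 100 reads in either sample.
5. For each cytosine at target positions 4–8, divide the reads showing C-to-T conversion by all reads covering that position.
6. Calculate the usual correlation between replicates, then add their edited counts and their total counts and recompute the fractions.
7. Sort the guides by editing at the cytosine each is meant to change.

Keep both bookings, and report the ranking as editing measured 14 days after infection.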